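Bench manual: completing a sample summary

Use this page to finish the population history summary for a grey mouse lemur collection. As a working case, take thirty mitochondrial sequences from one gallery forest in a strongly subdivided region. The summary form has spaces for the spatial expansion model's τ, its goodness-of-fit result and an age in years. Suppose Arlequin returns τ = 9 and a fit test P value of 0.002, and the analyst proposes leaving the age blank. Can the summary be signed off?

1. **Read the fit result first.** The test asks whether the observed mismatch distribution departs from the fitted curve more than would be expected under the model. A P value of 0.002 rejects the single spatial expansion model for this sample, so the analyst's reading is correct.

2. **Keep this case separate from the one that needs extra caution.** In strongly structured grey mouse lemur populations with two nonzero peaks, the model can pass while reproducing only one. Its τ then follows whichever peak dominates at each site, giving dates that differ severalfold. That case calls for finding the missed peak, reporting both, and simulating successive expansions before interpreting τ. The mistake there is treating a pass as validation. Here the test has rejected the model, and nobody is relying on it.

3. **Confirm that the output belongs to the intended run.** Check the sample name and alignment, and make sure the P value comes from the spatial expansion model. Arlequin also fits a sudden demographic expansion model, and the two results are easy to confuse when copying.

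4. **Record the test and keep the usual plot.** Enter the sample size, sequence length, test statistic and P value, and attach the observed and fitted curves. Readers can then see what was tested and where it fitted poorly.

5. **Mark τ as a parameter of a rejected model.** The software supplies an estimate however poor the fit is. Converting 9 into years would give the appearance of an expansion date without a supported model behind it.

6. **Limit the conclusion to what was tested.** Rejection does not identify the true history, so do not write that the population expanded twice or never expanded. No simulation of successive expansions is needed to justify withholding a date.

7. **Approve the summary.** Leave the age blank, add "The single spatial expansion model was rejected, so τ was not converted to years," and sign it off.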